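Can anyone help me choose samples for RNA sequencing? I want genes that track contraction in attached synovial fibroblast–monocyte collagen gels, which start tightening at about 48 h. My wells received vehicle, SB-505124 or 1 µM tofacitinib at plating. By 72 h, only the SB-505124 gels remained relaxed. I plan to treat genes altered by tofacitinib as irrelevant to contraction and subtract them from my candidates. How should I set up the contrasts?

Hold off on that subtraction, because it could remove the genes you want. Contraction can survive tofacitinib given at plating and still depend on JAKs. Grow additional gels drug-free for 24 h, then add 1 µM directly to their medium while they are still uncontracted. Compare their 72 h areas with donor-matched vehicle and early-dose gels. If they stay relaxed, make delayed drug versus vehicle your JAK sequencing contrast. That timing is only lightly tested, so if they contract, check phospho-STAT3 suppression and other starting times before calling JAKs dispensable.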